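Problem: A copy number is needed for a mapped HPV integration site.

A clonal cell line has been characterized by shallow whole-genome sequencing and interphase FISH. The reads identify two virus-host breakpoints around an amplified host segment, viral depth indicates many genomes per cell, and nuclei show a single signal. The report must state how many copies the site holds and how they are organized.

Likely error: Entering the whole-cell total can overstate the site's count, sometimes severalfold. A virus-only tandem array offers just two host junctions for sequencing to find, and its FISH signal may be faint or merged with the known one. Even equal viral and flanking amplification leaves this possible.

Remedy: Apportion the copies using material from matched passages.

1. Obtain the total from ploidy × viral depth / baseline host depth.
2. Check for episomes on a virus-probed Southern blot, using an enzyme with no viral site.
3. Blot a single-cutter digest. Head-to-tail copies run at genome length, as do episomes, while alternating virus-host repeats give junction bands. Multiply the total by the junction bands' share of signal.
4. Hybridize combed, counterstained DNA with viral and flanking probes in two colors. Score about a hundred virus-bearing fibers, whether or not they carry flank.
5. Compare the highest alternating repeat counts with the blot estimate and flanking amplification.

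If no material remains: Report the total per cell and state that further virus-only arrays have not been excluded.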